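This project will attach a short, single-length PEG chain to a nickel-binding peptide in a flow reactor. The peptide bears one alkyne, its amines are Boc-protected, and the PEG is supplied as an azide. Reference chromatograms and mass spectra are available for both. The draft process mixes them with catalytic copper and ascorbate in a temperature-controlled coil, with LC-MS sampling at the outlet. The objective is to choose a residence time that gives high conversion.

**Primary condition.** All residence-time runs will include 2,2′-bipyridine. Affinity for nickel warns that the peptide may bind copper too, and amine protection leaves its other donor groups in place. Because peptide is in excess over catalyst, a ligand-free stream could emerge unreacted at every flow rate.

**Vial pilot.** We will dissolve the peptide at about 8 mM in DMF under argon with two equivalents of azide. Copper(I) iodide and bipyridine, provisionally 0.2 equivalents each, will be premixed and added with 0.4 equivalents of sodium ascorbate. We will analyze the mixture after two hours at ambient temperature and raise it to 60°C if progress is poor.

**Check of the assumption.** Evidence for needing a ligand is sparse, and laboratories have had differing results. A matched vial without bipyridine will show whether it helps this substrate. Improvement alone will not prove sequestration, since the ligand could also stabilize copper(I) or accelerate the reaction.

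**Product criteria.** We will require singly and doubly charged ions consistent with the summed masses of peptide and PEG azide, together with a decline in alkyne. Loss of alkyne alone will not count as success.

**Response to a stall.** Before extending the reaction, we will couple the PEG azide to a simple alkyne in the presence and absence of peptide. Failure in both will direct us to reagent quality or oxygen. Peptide-dependent inhibition will prompt small reactions with extra copper-bipyridine, or with TBTA or THPTA.

**Residence time.** After confirming that the working mixture has no solids that could block the coil, we will vary the flow rate and select the shortest time at which product levels off with little alkyne left.

**Isolation.** Verified product will be purified on C18 using 10–90% aqueous acetonitrile with 0.1% TFA. After a trial on a small portion, it will be deprotected for two hours at room temperature in 1:3 concentrated hydrochloric acid and isopropanol, then repurified.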